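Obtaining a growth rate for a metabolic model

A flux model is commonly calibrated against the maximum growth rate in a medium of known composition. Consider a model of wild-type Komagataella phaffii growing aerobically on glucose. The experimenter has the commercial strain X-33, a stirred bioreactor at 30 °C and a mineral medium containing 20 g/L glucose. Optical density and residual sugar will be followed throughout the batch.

The strain must first match the model. Although marketed as wild type, X-33 descends from the mutagenized strain GS115 and shares over 70 of its mutations outside HIS4. A wild-type calibration therefore calls for their ancestor, Y-11430 (CBS7435).

X-33 is also a bradytroph: its defective His4 (C557G) permits only slow growth without histidine. A model fitted to that rate would mistake a biosynthetic defect for a limit on growth from glucose. Where X-33 must be used, both seed culture and reactor require histidine.

The dose follows from approximate yeast yields:

Histidine (mg/L) = glucose (g/L) × 0.5 g cells/g glucose × 10–15 mg/g cells.

Here the result is 100–150 mg/L, so the customary 40 mg/L could run out well before the sugar.

The magnitude of the slowdown is not well established and should be determined locally. Grow replicates with 0, 150 and 300 mg/L, sample hourly, and obtain µ from the linear region of ln(OD) against time. A dose is adequate when twice as much leaves µ unchanged. Finally, permit histidine uptake in the model, bounded by measured consumption or biomass demand.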